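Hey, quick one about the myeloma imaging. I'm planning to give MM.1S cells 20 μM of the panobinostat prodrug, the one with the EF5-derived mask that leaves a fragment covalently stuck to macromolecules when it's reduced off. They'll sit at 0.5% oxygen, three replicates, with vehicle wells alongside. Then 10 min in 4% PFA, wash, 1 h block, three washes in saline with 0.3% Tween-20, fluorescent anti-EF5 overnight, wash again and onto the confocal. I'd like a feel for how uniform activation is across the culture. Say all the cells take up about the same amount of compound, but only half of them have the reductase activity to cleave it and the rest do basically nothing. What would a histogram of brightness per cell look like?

Let's follow the EF5 tag, since that's what we see. Every cell takes up prodrug. In the competent half, reduction releases panobinostat and anchors some of the tag to macromolecules, while fragment that reacts with water or glutathione is mostly lost. In the other half, the tag stays on intact prodrug.

Could the antibody stain that too? It could recognise it, but the compound has to survive processing. PFA might trap a little through the drug's amine, but we then have a wash, an hour's block, three detergent washes and an overnight incubation to extract a small molecule. To merge the populations, the residue would have to rival adducts accumulated throughout the exposure, which is unlikely. A prodrug-treated well in air would show that background better than vehicle does.

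Could activated fragment label the neighbours? It is short-lived and surrounded by nucleophiles where it forms, and anything escaping is diluted into the medium. We'd expect little transfer. Panobinostat itself can travel, but it no longer carries the tag.

So we should get two peaks with roughly half the cells in each, clearest on a log intensity axis. The dim peak will sit at or slightly above vehicle, and the bright one will be broader because cell size and reductase activity vary. Equal uptake won't merge them, because the washes leave us looking at covalently retained tag. That maps where activation happened, although the dim cells may still be exposed to released drug.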